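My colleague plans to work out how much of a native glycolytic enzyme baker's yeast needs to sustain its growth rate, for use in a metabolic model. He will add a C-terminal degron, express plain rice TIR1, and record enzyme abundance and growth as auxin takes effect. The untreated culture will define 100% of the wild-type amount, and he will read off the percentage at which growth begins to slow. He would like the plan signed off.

His 100% needs checking, because a low baseline would inflate the percentage he reports. Without auxin, plain TIR1 removes about 30% of C-terminally tagged GFP; Skp1-TIR1 preserves it but depletes it more slowly. That trade-off isn't established for native enzymes. He should measure abundance and growth, before and after auxin, with each receptor, with the tag but no receptor, and in untagged cells, which define 100%. I would approve plain TIR1 unless leak already slows growth. If it does, he should use the fusion, provided it preserves the enzyme and depletes it soon enough.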